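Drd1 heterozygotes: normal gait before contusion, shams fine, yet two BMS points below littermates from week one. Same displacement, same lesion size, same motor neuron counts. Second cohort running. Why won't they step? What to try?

Most likely, one Drd1 copy is enough for an intact cord but not for an injured one, so shams look fine. D1 signalling helps excite the lumbar locomotor network, and contusion removes much of its descending drive, including dopamine. An early, steady gap fits that better than failed sprouting. Next I'd suspect lower spontaneous activity, which reduces both open field performance and self-training, then differences in spared pathways that lesion size misses.

The quickest test is an acute rescue in the second cohort, on days 7 and 14 if there's still time. Score both genotypes, give the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally) or vehicle in randomized groups, then film and rescore blind at 15 minutes, noting who reaches plantar stepping (BMS 4). Pilot 0.1 to 2 mg/kg for your line, watching for seizures, and use only drug-free scores for the recovery curve. Measure movement time for 10 minutes with and without drug. Temporary improvement confined to heterozygotes, without extra activity, suggests the circuit can step but lacks drive. Littermates that already step have less room to improve, so include low scorers if possible. Blocking the rescue with SCH-23390 supports a D1-like mechanism, although it suppresses movement itself. Systemic dosing also reaches the striatum, so follow up intrathecally to locate the effect.

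Meanwhile, put them on a slow treadmill, around 5 to 10 cm/s, and record home cage activity, although normal activity won't exclude weak spinal drive. If the gap disappears when walking is imposed, suspect initiation or motivation, and try 15 to 20 minutes of training five days a week in both genotypes. Check the BMS sheets too, since two points can hinge on weight support alone, and look for spasms or stiff ankles.

If the agonist fails, try quipazine, because too few receptors could limit a D1 rescue. Stepping with serotonergic stimulation would show that the network still works. If neither helps, compare ventrolateral white matter sparing, axon counts out to about 600 µm from the epicentre, and lumbar serotonin and tyrosine hydroxylase fibres in your existing tissue, then consider retrograde reticulospinal tracing.

Save some fresh lumbar cord from this cohort, including shams, to confirm that Drd1 expression is actually reduced. Use qPCR or RNAscope, as D1 antibodies can be unreliable. If the rescue works, it shows reversibility without proving the cause, so lumbar deletion in floxed mice is the decisive follow-up.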